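Dear student,

It would be easy to decide that colicin N, an antibacterial protein, needs no glucose on its target's surface. E. coli missing a glucose-supplying enzyme still loses potassium almost normally when attacked. Yet removing the enzyme that attaches the glucose stops the loss. Possibly the first mutant retains enough receptor for a small dose.

Cutting off an input can leave a residue, and a sensitive response may hardly distinguish that from the full amount.

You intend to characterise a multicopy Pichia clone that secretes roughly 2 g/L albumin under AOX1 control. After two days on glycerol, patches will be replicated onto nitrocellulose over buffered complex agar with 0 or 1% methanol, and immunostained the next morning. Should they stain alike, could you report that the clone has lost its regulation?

Leaving out methanol is your version of cutting the sugar supply. The promoter probably becomes slightly active off glycerol, and a membrane that hoards albumin, followed by an amplifying stain, may need nothing more. You would be calling a normally regulated clone defective.

You couldn't report it. Although observations are few, a strong secretor can stain fully with no added methanol. Visible dose dependence, at about 0.05–0.2%, is known only with weak secretion. Make an empty-vector strain your negative, and keep the methanol-free plates in another incubator. Then judge regulation from induced and uninduced cultures at the same density, running serial dilutions of their supernatants on a Western blot.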